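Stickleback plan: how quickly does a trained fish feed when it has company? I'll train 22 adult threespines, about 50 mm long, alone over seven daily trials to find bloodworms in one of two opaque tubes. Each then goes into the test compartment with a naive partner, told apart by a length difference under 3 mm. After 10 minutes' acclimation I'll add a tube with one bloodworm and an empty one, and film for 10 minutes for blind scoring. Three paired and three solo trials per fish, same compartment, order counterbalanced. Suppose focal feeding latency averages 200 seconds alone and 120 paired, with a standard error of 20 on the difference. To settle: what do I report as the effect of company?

The obvious reading is that company shortens feeding latency by 80 seconds, or 40% of the solo mean. That is four standard errors, and with 22 fish as the units, the 95% confidence interval is roughly 38 to 122 seconds.

Could the length difference I use for identification be responsible? Relative size can affect who gets food, so a clearly larger or smaller partner might make this a result about dominance. But under 3 mm on a 50 mm fish is less than 6%, which makes these closely matched pairs, like ordinary shoalmates. So slight a mismatch is very unlikely to account for a 40% change, and any hurry to beat a similar-sized partner to the single worm is part of the effect of company. Using the same compartment and counterbalancing the order covers setting and practice.

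The straightforward reading holds. I'll report that trained fish fed on average 80 seconds sooner with a naive partner than alone (120 versus 200 seconds, standard error of the difference 20, 95% interval about 38 to 122).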